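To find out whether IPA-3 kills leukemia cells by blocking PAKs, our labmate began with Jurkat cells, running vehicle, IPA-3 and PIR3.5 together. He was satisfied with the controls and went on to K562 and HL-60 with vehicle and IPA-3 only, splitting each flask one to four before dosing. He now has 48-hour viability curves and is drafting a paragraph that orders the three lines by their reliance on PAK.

The paragraph should wait, because the Jurkat control speaks only for Jurkat. PIR3.5 has toxicity of its own that varies sharply by line, and in HL-60 it may kill the great majority of cells, far exceeding IPA-3. This has not been widely checked, and its cause is unknown.

He should rerun each line with solvent and both isomers at 5, 10 and 20 μM for 48 hours. A harmless control argues against shared redox damage without proving specificity. A lethal one should be reported, but it supplies neither a background value nor a verdict on IPA-3.

Splitting by ratio also left cell density uncontrolled, so his ranking may reflect drug accumulation. He should seed counted, equal numbers and measure unstained cells by cytometry after an hour, with the 405 nm laser and 450 nm detector. Treated minus untreated mean fluorescence, divided by cubed diameter, estimates relative internal concentration.

He can attribute death to PAK once knockdown or a chemically distinct inhibitor suppresses the kinase's activity to a similar degree and also kills.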